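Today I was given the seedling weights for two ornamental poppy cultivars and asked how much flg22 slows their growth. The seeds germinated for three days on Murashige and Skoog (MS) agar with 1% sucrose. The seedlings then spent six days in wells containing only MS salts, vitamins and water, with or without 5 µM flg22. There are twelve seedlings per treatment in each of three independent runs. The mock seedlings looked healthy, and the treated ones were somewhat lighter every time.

Could the medium be hiding part of the effect? That can happen when poppy is treated in the 1% sucrose liquid used for Arabidopsis. Here, though, the sugar was only in the germination agar, where it is acceptable. The treatment wells had none, so I can analyse these weights as they stand.

For each cultivar and run, I will calculate percent inhibition as 100 × (1 − mean treated weight / mean mock weight). Then I will report each cultivar's average and its spread across the three runs.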